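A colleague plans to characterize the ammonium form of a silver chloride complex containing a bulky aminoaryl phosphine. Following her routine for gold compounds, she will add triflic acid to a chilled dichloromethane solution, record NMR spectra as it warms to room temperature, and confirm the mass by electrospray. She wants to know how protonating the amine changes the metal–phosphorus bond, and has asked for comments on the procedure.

The most important change is the acid. For at least one such silver complex, bearing an ortho-dimethylaminophenyl group, triflic acid protonates phosphorus and drives off the metal. Chilling does not prevent this. HCl at −70 °C protonates the nitrogen and preserves the bond she wants to study. Added chloride likely coordinates to silver, but the benefit could come from HCl being milder, so her own ligand deserves a trial tube.

She should dissolve 10 mg in CD₂Cl₂ and record the neutral complex cold for comparison. With the tube in a dry ice/ethanol bath, she should add 1 equiv of 4 M HCl in dioxane, mix without warming, and move it to a probe already at −70 °C. She should allow for some unreacted complex.

Next come ¹H and proton-decoupled ³¹P spectra. Decoupling is essential because a proton on phosphorus produces splitting that resembles silver coupling. If the new phosphorus signal is shapeless, she can step to −60 and then −50 °C to look for a broad doublet. The warm-up to room temperature should be deleted, given reports of slow decomposition above −50 °C.

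An N–H resonance accompanied by a new silver-split phosphorus resonance means she can proceed. A phosphorus singlet accompanied by a proton doublet of approximately 500 Hz means silver has left and the recipe is unsuitable for her ligand.

Electrospray should not decide the matter, since the known HCl mixture reportedly gives only protonated ligand in the mass spectrum. For confirmation she can use cold ¹H–¹⁵N HSQC. With a triple-resonance probe, she can also observe phosphorus while stepping ¹⁰⁹Ag decoupling through 650, 800, 900 and 1000 ppm relative to aqueous AgNO₃. Only the ¹⁰⁹Ag half of the signal responds.

My recommendation is to run one cold HCl tube and commit the batch once both N–H and silver splitting appear.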